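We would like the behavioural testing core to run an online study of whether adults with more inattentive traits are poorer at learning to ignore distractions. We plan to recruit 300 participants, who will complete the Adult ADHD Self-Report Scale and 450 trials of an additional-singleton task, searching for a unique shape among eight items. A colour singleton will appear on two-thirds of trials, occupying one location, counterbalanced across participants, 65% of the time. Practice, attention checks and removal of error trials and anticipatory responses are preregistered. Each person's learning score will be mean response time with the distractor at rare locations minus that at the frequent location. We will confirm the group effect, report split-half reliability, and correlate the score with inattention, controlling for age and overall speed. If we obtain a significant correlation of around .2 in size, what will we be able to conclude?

With 300 people, a correlation of .2 has a confidence interval of roughly .09 to .31. The score rests on about 195 frequent-location and 105 rare-location trials before exclusions, so I expect it to be noisy. But random noise generally weakens correlations, and you will report reliability, so my larger concern is what the dependable part of the score measures.

The two averages contain different kinds of trial. A frequent-location distractor follows one in the same place about 43% of the time, against about 3% for a rare-location distractor. Repeated distractors are easier to ignore, so some of the advantage can arise without lasting learning. Also, the target can occupy the suppressed location only when the distractor is elsewhere, which adds a target cost to the rare average, although that at least plausibly reflects the same learning.

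Each average also blends trials on which the distractor captured attention with trials on which it did not. Someone who is captured more has more to gain from suppression. If two people both learn to halve their distractor cost at the frequent location, one with a cost of 120 ms scores 60, while one with a cost of 60 ms scores 30. Inattention could well go with greater capture, so equal learning could produce a positive correlation. Conversely, if capture more often ends in an error for inattentive people, removing errors discards their most affected trials and could shrink their scores.

Counterbalancing deals with favoured screen positions, and the attention checks should catch gross disengagement. Controlling for overall speed handles general slowing, but equally fast people can differ in capture. Confirming the group effect does not explain why individuals differ.

I am therefore fairly sure you could conclude only that self-reported inattention is modestly associated with how much distractor location affects response time. A negative correlation would fit poorer learning without establishing it, and a positive one would not establish better learning. To get closer to your claim, I would preregister an analysis that excludes immediate location repeats and models frequent-location cost relative to rare-location cost, using the 150 distractor-absent trials as the baseline.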